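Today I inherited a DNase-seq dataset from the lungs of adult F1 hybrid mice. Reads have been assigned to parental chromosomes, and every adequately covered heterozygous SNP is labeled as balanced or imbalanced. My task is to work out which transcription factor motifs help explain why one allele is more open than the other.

These libraries mix epithelium, endothelium, fibroblasts and immune cells. Allelic imbalance is therefore like any bulk accessibility QTL: one lung-wide comparison would dilute a factor working only in alveolar cells.

I'll borrow cell-type region sets from a published adult mouse lung single-cell ATAC atlas. Inside each, I'll count how many imbalanced and balanced SNPs alter each motif, apply Fisher's exact test, and adjust over all motif and set pairs. The balanced SNPs have to come from those same regions. Otherwise I might just rediscover which motifs alveolar enhancers usually contain.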